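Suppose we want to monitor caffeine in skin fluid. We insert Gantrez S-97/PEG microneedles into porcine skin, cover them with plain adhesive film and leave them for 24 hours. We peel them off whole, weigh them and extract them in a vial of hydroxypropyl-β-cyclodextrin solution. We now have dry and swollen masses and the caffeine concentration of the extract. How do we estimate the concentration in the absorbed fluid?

Notice when the cyclodextrin arrives. It can cost Gantrez/PEG needles their tips when a concentrated reservoir sits on them during wear. Ours meet it only in the vial, after leaving the skin, so we can keep this gel and calculate as usual.

Multiply the extract concentration by the total liquid volume, then divide by the fractional extraction recovery, measured with spiked arrays. That gives the caffeine collected. Divide this by the absorbed volume, which is swollen mass minus dry mass, taking one milligram as about one microlitre.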